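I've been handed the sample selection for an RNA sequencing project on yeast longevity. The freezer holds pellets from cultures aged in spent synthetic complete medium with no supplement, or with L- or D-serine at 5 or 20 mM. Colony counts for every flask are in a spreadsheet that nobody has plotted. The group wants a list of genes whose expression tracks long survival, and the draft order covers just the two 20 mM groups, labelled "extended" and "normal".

These pellets come from cells that sat with a supplement from inoculation onward, so each reflects everything that supplement did. I can't label the D-serine samples "normal" by default. D-serine can lengthen survival at 10–30 mM, less than L-serine does, while doing nothing detectable at 5 mM. Its inability to substitute for the nutrient is no reassurance, and at 10 mM it works without moving the pH. If the isomers share a protective response, the draft comparison could cancel out genes we want.

I'll plot the counts first, especially as that pattern comes from only one strain and medium. For each dose I need mean lifespans and confidence intervals for L minus untreated, D minus untreated and L minus D. The labels will follow those results.

Then I'll order all five groups and make the same contrasts in expression, giving the total, D-induced and stereospecific responses. Any candidate deletion gets tested at both doses against its own untreated baseline, because a gene needed at 5 mM may be dispensable at 20 mM.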